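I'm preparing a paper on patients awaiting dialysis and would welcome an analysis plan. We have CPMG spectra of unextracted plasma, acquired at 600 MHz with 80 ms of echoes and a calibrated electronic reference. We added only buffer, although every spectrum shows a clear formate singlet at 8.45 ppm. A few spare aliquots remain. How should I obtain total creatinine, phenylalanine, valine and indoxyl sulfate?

Integration alone will tend to read low, because CPMG filters out signal from metabolites bound to protein. When exchange is fast, the surviving peaks widen accordingly, so your existing spectra can supply the correction.

First, acquire well-shimmed standards of your metabolites and formate without protein, using the same buffer, temperature and apodization. Next, deconvolve one resolved line per compound in all spectra and record its full width at half height in Hz. For each patient, calculate:

Shim = plasma formate width − standard formate width

Excess = plasma metabolite width − standard metabolite width − Shim

Estimated total = dilution-adjusted concentration × (0.9984 + 0.567 × Excess)

An excess of 0.8 Hz would thus raise 400 µM creatinine to about 580 µM. Apply no further T₂ correction, and revisit any clearly negative excess.

Endogenous formate is a plausible but untested substitute for added formate, so extract your spare aliquots with methanol and look for agreement within roughly 10%. Valine may stay low because it remains flexible when bound. Indoxyl sulfate needs another assay, since its peaks can disappear altogether.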